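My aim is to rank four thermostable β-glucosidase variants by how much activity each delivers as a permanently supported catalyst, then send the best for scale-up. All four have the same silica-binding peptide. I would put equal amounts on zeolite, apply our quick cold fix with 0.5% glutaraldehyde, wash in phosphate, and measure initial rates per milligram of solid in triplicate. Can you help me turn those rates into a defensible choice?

Those rates would count enzyme that is not permanently supported. For a β-glucosidase attached this way, a quick cold fix at 0.5% leaves about half releasable by betaine, yet all of it sits through phosphate washing. Your top scorer could therefore owe much of its rate to removable protein.

Secure the enzymes before ranking them. Load about 20 µg of each on 5 mg of zeolite, and wash in 50 mM phosphate at pH 6. Rotate for 1.5 hours at 4 °C in 100 µL of 10% glutaraldehyde, the strength that stops detectable elution, then give three 500 µL buffer washes.

For every variant, put treated and uncrosslinked aliquots through three five-minute extractions at room temperature, each with 100 µL of 1 M betaine at pH 6. Assay the extracts and solids. The uncrosslinked aliquots should release their enzyme, and the treated ones should keep it. Divide the rate remaining on each treated solid by its mass, average the triplicates, and scale up the variant with the highest value among those that stay bound.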